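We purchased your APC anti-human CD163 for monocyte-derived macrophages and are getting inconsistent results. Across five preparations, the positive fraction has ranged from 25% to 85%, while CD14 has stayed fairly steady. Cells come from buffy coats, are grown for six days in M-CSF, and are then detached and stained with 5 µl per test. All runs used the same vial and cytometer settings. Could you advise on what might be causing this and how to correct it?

The most likely cause is real variation in CD163 between your preparations. It is much more sensitive than CD14 to donor and culture conditions, and using one vial with fixed settings makes the reagent less likely, unless the signal has fallen steadily over time.

Donor differences can't be removed, but you can standardise the culture. Use one serum lot, a consistent monocyte isolation method and seeding density, and buffy coats of similar age. M-CSF at 50 ng/ml, replenished on day three, is a good starting point.

The next candidate is loss at harvest. CD163 is rapidly shed after activation, including by traces of endotoxin, and prolonged enzyme treatment can reduce staining. Use low-endotoxin reagents, lift with cold PBS containing 2 to 5 mM EDTA for a fixed 15 to 20 minutes, and keep the cells on ice. If they resist lifting, try a brief, timed Accutase treatment or temperature-responsive plates.

Staining and gating can then exaggerate the differences. Keep the cell number constant, at no more than a million in 100 µl, titrate around the 5 µl dose, and include Fc block and a viability dye. Stain before fixing. CD163 often forms a continuous distribution, so a modest shift can move many cells across the gate. Set an FMO for each preparation and report median fluorescence alongside percent positive.

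To tell these apart, thaw monocytes from two or three donors, differentiate them together, and harvest each by both your current method and cold EDTA. Differences that follow the donor are biological, while those that follow the method point to harvesting. Include a well given 100 nM dexamethasone for the last 24 to 48 hours, which should stain strongly.

If that control is weak, test the antibody on fresh blood monocytes, most of which should be positive. Should those also stain poorly, send us the lot number, storage details and plots so we can investigate the vial.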